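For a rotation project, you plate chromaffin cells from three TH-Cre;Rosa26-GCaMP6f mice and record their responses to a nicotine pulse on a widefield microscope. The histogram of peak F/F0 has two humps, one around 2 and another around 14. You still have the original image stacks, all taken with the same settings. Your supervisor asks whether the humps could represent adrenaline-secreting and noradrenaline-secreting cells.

**1. Most people would cut the histogram at its valley and call each side a cell type. Why is that premature?**

It assumes that dividing by F0 removes differences in indicator amount. In very dim cells, autofluorescence may supply most of F0 without joining the response. TH-Cre can leave some chromaffin cells barely labeled, even with a Rosa26 reporter, and their ratios can be about sevenfold smaller.

**2. How can your stacks help distinguish the explanations?**

Put background-subtracted baseline on one axis and peak ratio on the other, then compare time to peak and half-width. A low hump made of faint cells with unchanged kinetics suggests poor expression. Bright cells with low ratios suggest raised resting calcium. Matching baselines or different kinetics justify investigating physiology.

**3. Suppose the low hump is faint and normally timed. What follows?**

Present high and low basal fluorescence groups separately, without claiming different calcium entry. The expression interpretation rests on few observations, so test it with antibodies against GFP and tyrosine hydroxylase. For further work, consider Sox10-Cre and confirm its more even labeling across several animals.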